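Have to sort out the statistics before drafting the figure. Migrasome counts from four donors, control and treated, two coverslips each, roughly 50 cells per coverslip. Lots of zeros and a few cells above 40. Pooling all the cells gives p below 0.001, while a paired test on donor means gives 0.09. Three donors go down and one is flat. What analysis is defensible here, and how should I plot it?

Use the paired donor analysis, with n = 4. The pooled p value treats roughly 800 cells as independent replicates and overstates the evidence, so drop it. Your result suggests a reduction but does not establish one.

Average each coverslip, then the two coverslips per donor and condition, keeping the zeros and any high counts that look real on the images. Report the mean paired difference, its 95% confidence interval and p = 0.09. Log ratios suit proportional effects, but don't switch because they give a smaller p. A Wilcoxon test is no help, as four pairs cannot give a two-sided p below 0.125.

The main alternative is a negative binomial mixed model with random effects for donor, donor by treatment and coverslip. It handles skew and usually the zeros, but is fragile with four donors, so I would use it only as a sensitivity check.

Draw a SuperPlot, with individual cells as faint dots coloured by donor and large donor means joined between control and treated. A square-root axis keeps both the zeros and the tail readable. A second, descriptive panel can show the percentage of cells with any migrasomes.

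You could write, "Counts fell in three of four donors and were unchanged in one." If the claim is central, add donors rather than cells, fixing the number beforehand with a power calculation.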